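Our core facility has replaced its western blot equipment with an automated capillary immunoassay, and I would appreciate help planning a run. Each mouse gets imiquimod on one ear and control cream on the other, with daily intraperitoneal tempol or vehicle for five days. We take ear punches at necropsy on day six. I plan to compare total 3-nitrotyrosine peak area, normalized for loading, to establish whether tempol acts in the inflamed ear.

Nitrotyrosine in imiquimod-treated skin falls within 30 minutes of a tempol injection and regains its diseased level by 24 hours, even when the lesions improve. No instrument can recover a difference that has already left the tissue.

Add a tempol or vehicle injection on day six, after any thickness measurements. Euthanize each animal half an hour after its own injection and snap-freeze both punches. Check that inflammation raises peak area in vehicle mice, then compare inflamed ears between treatments. The best interval is not established, so pilot a later one too.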